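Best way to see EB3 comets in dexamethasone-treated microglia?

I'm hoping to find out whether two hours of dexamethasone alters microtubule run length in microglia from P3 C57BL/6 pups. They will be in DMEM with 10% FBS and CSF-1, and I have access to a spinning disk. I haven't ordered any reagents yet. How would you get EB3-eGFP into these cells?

Use single-stranded AAV-DJ. In cultures like yours it yields trackable comets after two days, so you needn't default to mRNA or spend 5-7 days waiting on a microglia-evolved capsid.

Experience varies from lab to lab, so compare untreated, virus-only and LPS wells on your first plate. You should see usable comets with virus alone, without cell loss or raised Nos2, Ptgs2 or Il1b. If not, try changing the dose or lot first.

Order CBh-driven EB3-eGFP, infect at an MOI of 5 × 10^4, add dexamethasone at 46 hours and film at 48.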